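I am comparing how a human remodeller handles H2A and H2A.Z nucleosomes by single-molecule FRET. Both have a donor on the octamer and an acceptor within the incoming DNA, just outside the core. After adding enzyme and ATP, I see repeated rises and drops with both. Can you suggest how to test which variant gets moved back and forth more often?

First establish that either does. An acceptor entering the core can hinder sliding, so those cycles may be failed attempts. For each variant, remodel labelled and unlabelled nucleosomes identically, run a native gel, and compare product intensity over total nucleosome intensity. If labelling lowers that fraction, do not score drops as reversals.

Also record both with enzyme but no ATP. Binding alone can yield roughly half the rise and equally frequent drops, so compare only the excess. Findings on dye interference are limited and mixed, which is why each variant needs checking.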